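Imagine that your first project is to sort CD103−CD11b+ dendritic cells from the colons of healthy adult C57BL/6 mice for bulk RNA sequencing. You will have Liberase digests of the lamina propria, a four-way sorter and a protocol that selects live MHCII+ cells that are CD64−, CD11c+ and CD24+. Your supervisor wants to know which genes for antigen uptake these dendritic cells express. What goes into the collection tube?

With that protocol, three populations go in. You get conventional dendritic cells, and you get two CD14+ subsets that together make up roughly 30% of the gate. One expresses CD26, needs FLT3L and behaves as a dendritic cell. The other lacks CD26 and is a vacuolated, more phagocytic macrophage. Sequence the mixture and you will credit dendritic cells with macrophage transcripts.

Why didn't CD64 remove those macrophages? They don't express it, and they lack F4/80 and CD88 as well. You might be tempted to put CD14 in the dump channel, but then you throw away the CD14+ dendritic cells.

So stain CD14 and CD26 together, and run a CD26 isotype control. From live MHCII+ cells, exclude Ly6C, CD64 and CD88. Gate CD11c+CD24+, then CD103−CD11b+, and put CD14 on one axis and CD26 on the other. Don't count on Zbtb46 mRNA to settle identities afterwards.

Collect three tubes, holding CD14−CD26+ conventional dendritic cells, CD14+CD26+ dendritic cells and CD14+CD26− macrophages, and make a separate library from each.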